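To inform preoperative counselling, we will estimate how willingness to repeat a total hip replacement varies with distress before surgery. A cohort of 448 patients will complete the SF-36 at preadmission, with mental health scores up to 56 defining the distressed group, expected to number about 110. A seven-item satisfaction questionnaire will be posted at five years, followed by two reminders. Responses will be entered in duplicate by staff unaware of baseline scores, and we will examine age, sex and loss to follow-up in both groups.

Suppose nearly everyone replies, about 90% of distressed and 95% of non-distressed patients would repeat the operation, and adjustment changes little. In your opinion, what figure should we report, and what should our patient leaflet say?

I first wonder whether posting the questionnaire selects for contented patients. With about 110 distressed patients, five or six missing unhappy replies would shift their figure by roughly five points. Near-complete response leaves little room for that, and even such a shift would leave a large majority willing.

The SF-36 could also pick up pain and preadmission nerves alongside lasting distress. That would matter for a causal claim, but counselling takes place in those same circumstances, so the grouping suits its purpose.

Then I consider precision. About 11 distressed and 17 other patients would decline, so the five-point gap has a 95% interval of roughly −1 to 11 points. That establishes neither a difference nor equivalence, although willingness is clearly high in both groups.

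I would report both absolute figures, 90% (roughly 83–94%) and 95% (roughly 92–97%), with the difference and its interval. The leaflet could say: “Five years after hip replacement, most of our patients said they would choose the operation again. This included about 90 in 100 of those who felt anxious or low beforehand, and about 95 in 100 of the others. This small difference may be due to chance.”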